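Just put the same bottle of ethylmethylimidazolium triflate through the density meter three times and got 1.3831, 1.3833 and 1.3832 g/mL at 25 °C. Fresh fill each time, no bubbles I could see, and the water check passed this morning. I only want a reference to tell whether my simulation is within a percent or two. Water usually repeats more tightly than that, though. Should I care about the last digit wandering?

No, that's fine. Use 1.3832 g/mL at 25 °C and get on with the comparison. Your readings span 0.0002 g/mL, or about 0.014%, which is seventy times smaller than a 1% error in the simulation.

Water usually repeats better because it fills and rinses out easily. Your liquid is roughly fifty times as viscous and picks up moisture, so small differences between fills are normal. The readings show no steady drift, and they agree with the usual literature value of about 1.38 g/mL.

A few things affect the comparison more than that last digit, though none calls for another run:

- Absorbed water lowers the density by a few ten-thousandths of a g/mL per 1000 ppm. Karl Fischer titration is only worthwhile if you plan to publish the measurement or the bottle has stood open.
- Viscosity makes an uncorrected vibrating tube read high by a similar amount, and many meters correct for it automatically.
- The simulated average has its own noise. About 5 to 10 ns of equilibrated NPT at 298.15 K and 1 bar should bring that to 0.1% or better, which you can check with block averages.

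A simulated density between 1.369 and 1.397 g/mL is within 1%, and one between 1.356 and 1.411 g/mL is within 2%.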